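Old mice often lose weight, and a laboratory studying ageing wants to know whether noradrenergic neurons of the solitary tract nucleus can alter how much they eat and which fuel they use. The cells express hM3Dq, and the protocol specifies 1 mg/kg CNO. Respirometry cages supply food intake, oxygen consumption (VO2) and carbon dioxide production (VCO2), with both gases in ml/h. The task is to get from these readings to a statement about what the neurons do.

Begin with the chemistry. Oxidising carbohydrate releases about one CO2 per O2 consumed, whereas fat releases about 0.7. The respiratory exchange ratio, RER = VCO2/VO2, therefore describes the mixture. The amounts are given by:

Expenditure (kcal/h) = (3.941 × VO2 + 1.106 × VCO2)/1000

Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2) = 1.67 × VO2 × (1 − RER)

Thus, if RER moved from 0.9 to 0.8 while VO2 halved, fat oxidation would not rise at all.

Now consider two ways to obtain low intake and low RER. The neurons might regulate feeding and fuel specifically. Alternatively, intense activation, which 1 mg/kg can deliver, might induce a torpor-like condition. Both routes require the receptor, so receptor-negative animals cannot distinguish them. The second, however, also lowers expenditure and body temperature, and may need stronger stimulation. It follows that one must lower the dose while watching those two quantities.

1. A fall needs a stable reference, so acclimate for three days and record baseline for three. Note ambient temperature, because cool housing promotes torpor.
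2. The threshold is unknown, so span it with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg.
3. Suppression can be fleeting, so calculate hourly values and measure body temperature before dosing and at 2 and 24 hours.
4. Above all, draw feeding and fuel conclusions from the lowest effective dose at which expenditure and temperature both hold steady. Treat higher doses separately, or report the effects together if none qualifies.
5. Reduced eating itself lowers RER, so remove food an hour before a daytime dose and test for a fall past the vehicle plateau. Gastric slowing may still play a part.
6. Sickness can occur without cooling, so a satiety claim also requires a conditioned taste avoidance test.

This reasoning does not fix the dose. The guide value of 0.03 mg/kg derives from just one neuronal population, and aged animals must be titrated afresh.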